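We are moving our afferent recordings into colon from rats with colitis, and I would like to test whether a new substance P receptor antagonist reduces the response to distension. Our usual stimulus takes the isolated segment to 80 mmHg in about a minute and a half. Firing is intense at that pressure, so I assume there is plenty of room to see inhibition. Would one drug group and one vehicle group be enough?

I would add a check of the stimulus first, because intense firing does not tell you whether substance P is involved. In healthy mouse colon, a ramp much like yours shows no detectable inhibition by the NK1 antagonist aprepitant. Filling at 1 mL/h to 120 mmHg reveals a drop of roughly a third in the overall response.

You can't assume the same pattern in inflamed rat colon. Even in mice, brief ramps do pick up aprepitant's prevention of the extra firing caused by a TRPA1 agonist, so the state of the tissue matters.

In your colitis model, compare aprepitant with vehicle on your usual ramp, and do the same on a slow, high-pressure ramp. Use separate preparations for the treatments, and compare areas under the baseline-subtracted pressure-response curves.

If aprepitant inhibits on your usual ramp, keep that protocol. If neither ramp shows inhibition, a null for your antagonist would say little about its activity. If only the slow ramp does, switch to it and run your new drug there beside vehicle and aprepitant.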